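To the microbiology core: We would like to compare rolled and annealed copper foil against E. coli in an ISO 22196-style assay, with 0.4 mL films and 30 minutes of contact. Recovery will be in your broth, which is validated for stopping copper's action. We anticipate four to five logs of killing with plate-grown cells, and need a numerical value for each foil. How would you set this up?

Copper carried into the recovery tube is what most people would ask about, but the validated broth covers that. What shapes the design is the need to start with a great many cells on a material that generates its own dose. A crowd can protect itself by absorbing an agent in limited supply. If the material replaces what is absorbed, the crowd may fare no better, cell for cell, than a sparse population.

Your foil may be such a material, and may also kill directly on contact, though neither explanation has been tested for this purpose. A binding calculation would steer us towards a thin suspension. At 10^5 cfu/mL, five logs of killing leaves less than one cell per coupon on average, and we could give you only a lower bound.

In practice, the log reduction of agar-grown E. coli on copper can change very little between 10^5 and 10^9 cfu/mL, so that survivors rise in step with the inoculum. We suggest 10^9 cfu/mL in 1/500 nutrient broth, which should leave 4,000 to 40,000 per coupon, and should be reported as a modification of the standard. We will harvest from extra plates, because broth-grown cells are harder to kill.

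Support for this is limited, and other groups' findings are mixed. Please send enough foil to check 10^7, 10^8 and 10^9 cfu/mL side by side with three independent cultures, each against inert controls. We will fit reduction against log density, and keep the highest density if the slope's confidence interval excludes a change that matters to your comparison. Should the kill itself prove too strong or too weak, we will reset the contact time from a time course.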